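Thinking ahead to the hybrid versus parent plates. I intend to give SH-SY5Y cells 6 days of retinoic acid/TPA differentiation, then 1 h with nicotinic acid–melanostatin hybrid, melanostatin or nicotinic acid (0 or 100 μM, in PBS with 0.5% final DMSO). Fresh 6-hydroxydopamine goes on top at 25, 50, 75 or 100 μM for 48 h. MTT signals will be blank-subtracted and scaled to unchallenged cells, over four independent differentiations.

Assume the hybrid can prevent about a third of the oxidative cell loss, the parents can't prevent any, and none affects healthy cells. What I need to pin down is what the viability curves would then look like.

MTT reports reducing activity, and nicotinic acid is an NAD precursor, so it or the hybrid could in principle raise the signal without saving cells. That would need a change in signal per cell, and the assumption that none of the compounds affects healthy cells leaves little room for one. The nicotinic acid arm would also expose it. Fresh 6-hydroxydopamine can reduce MTT directly, but it oxidises in medium within minutes to hours and will be spent long before the 48 h reading. I can therefore read the curves as survival.

Without toxin, all groups will sit at about 100%. The vehicle curve will fall as 6-hydroxydopamine rises from 25 to 100 μM, and the melanostatin and nicotinic acid curves will overlie it within error. The hybrid curve will also fall, but only about two thirds as far. If vehicle viability is V, hybrid viability will be about V + (100 − V)/3.

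The actual depth depends on how sensitive these differentiated cells are. As a rough illustration, if vehicle and both parents give 85, 70, 50 and 30% at 25, 50, 75 and 100 μM, the hybrid will give about 90, 80, 67 and 53%. The curves fan out from a shared starting point, with gaps of about 5, 10, 17 and 23 percentage points, and the hybrid never restores full viability.

With four differentiations, the small gap at 25 μM could easily be lost in the scatter, while separation should be clearest at 75 and 100 μM. I will compare the hybrid with vehicle and each parent at matched toxin doses, treating each differentiation as one replicate, and expect three overlapping curves with one shallower curve above them.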